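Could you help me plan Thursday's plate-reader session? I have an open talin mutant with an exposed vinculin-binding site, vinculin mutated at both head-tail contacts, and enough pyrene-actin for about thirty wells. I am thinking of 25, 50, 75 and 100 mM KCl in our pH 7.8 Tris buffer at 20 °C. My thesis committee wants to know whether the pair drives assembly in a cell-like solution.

A quick reading of that series would tell your committee that the pair cannot work in 100 mM KCl, and that would be wrong. Nucleation disappears by 75 mM in your buffer, but at 37 °C and pH 7.0 these proteins stimulate polymerization strongly in 100 mM.

Spend your wells on two runs. Do the main one at 37 °C in 5 mM Tris, 100 mM KCl, 1 mM MgCl₂, 0.2 mM EGTA, 0.2 mM ATP and 1 mM DTT, brought to pH 7.0 at that temperature. Keep your planned 25 mM condition as the second, to check that the proteins are active.

Each run needs actin alone, with each mutant and with both. Compare steepest slopes only within a run, since unaided actin is faster in the warm buffer. Two negative runs should send you back to the preparation and its activation.

If the warm run is positive, present it as stimulated polymerization. Save the word nucleation for TIRF filament counts, and claims about cells for a repeat with profilin.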